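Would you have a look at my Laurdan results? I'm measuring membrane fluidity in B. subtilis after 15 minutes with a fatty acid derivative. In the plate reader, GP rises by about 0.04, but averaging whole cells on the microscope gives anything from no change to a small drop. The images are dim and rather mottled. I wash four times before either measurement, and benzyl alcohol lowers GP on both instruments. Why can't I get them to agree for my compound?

My best bet is that the two instruments are measuring different things, with the microscope the less trustworthy for now. In dim images, background and autofluorescence can easily shift GP by 0.04. Benzyl alcohol shows that both setups respond, but a large effect can survive errors that swamp a small one.

I'd consider these causes, in order:

- The signal is too weak. Four washes are standard, but your compound may reduce staining. Try 10 µM Laurdan with 1% DMF for 5 minutes, wash in warm buffer with glucose, and image promptly. Focus in phase contrast to limit bleaching, use 2 × 2 binning, and subtract background from each channel before calculating GP.
- The membrane has separated into domains. Mottling could be fluid patches within a stiffer membrane, and averaging pixel GP values weights these differently from a plate reader. Sum each channel over the cell before calculating GP, then measure patches and remaining membrane separately.
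- The compound contributes signal. Fatty acid derivatives can form aggregates that take up Laurdan and may pellet with cells. The plate reader counts these, whereas cell masks mostly exclude them.
- The samples differ by the time you read them. Washing can remove compound, and slides cool and become short of oxygen. Match temperature and timing, keep the compound concentration the same in buffer and pad, and image within five minutes.

To tell these apart, split one stained culture into vehicle, compound and benzyl alcohol samples and read them on both instruments together. Include unstained treated cells, the sample supernatant, and compound plus Laurdan without cells. Appreciable fluorescence above the dye-only blank in that last control points to aggregates. Patches that persist in successive frames and appear with Nile red in a parallel sample suggest real domains.

Compare changes from vehicle over three cultures, since absolute GP is instrument specific. If the images stay dim, use the blank-corrected plate values and check them with DPH anisotropy.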